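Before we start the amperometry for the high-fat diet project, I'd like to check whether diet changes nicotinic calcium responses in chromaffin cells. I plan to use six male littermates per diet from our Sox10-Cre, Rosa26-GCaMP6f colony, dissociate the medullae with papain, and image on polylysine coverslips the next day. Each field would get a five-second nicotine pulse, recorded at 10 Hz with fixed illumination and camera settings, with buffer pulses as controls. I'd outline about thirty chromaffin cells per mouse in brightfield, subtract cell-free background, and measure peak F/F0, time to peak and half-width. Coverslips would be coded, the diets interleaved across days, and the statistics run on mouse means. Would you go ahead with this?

Most of this design holds up well. Littermates, coding, interleaving and mouse means deal with the main sources of bias, and buffer pulses will reveal flow artifacts. Sox10-Cre also labels the supporting glia, but outlining dissociated chromaffin cells in brightfield should largely exclude them. Papain could affect receptors, and a night in culture could erase some of the diet's influence, but both groups receive the same handling. That mainly limits your conclusion to changes that persist in culture. Imaging at 10 Hz is ample for responses lasting seconds.

The weaker point is F0, because each cell serves as its own reference and diet could alter that reference. GCaMP6f is dim at rest, so a modest rise in resting calcium can noticeably enlarge the denominator. Any extra cellular autofluorescence after high-fat feeding would do the same, and subtracting a cell-free region would not remove it. Either could lower peak F/F0 even if nicotine drove calcium to exactly the same level. You might then begin amperometry expecting weaker excitation in cells that actually have a higher baseline.

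I cannot say that your diet will do this, but the present controls would not distinguish it from a smaller response. Fixed camera settings let you compare raw baselines, although a brighter baseline could also mean more indicator, which the ratio handles properly. Time to peak and half-width are less exposed, since neither depends on dividing by F0.

I would go ahead with one addition: finish each coverslip with ionomycin in high calcium to obtain a saturated signal from the cells just recorded, checking in the first session that this stays within the camera's range. Report the nicotine rise as (Fpeak − F0)/(Fmax − F0), which cancels indicator amount and steady autofluorescence, alongside F/F0 and F0/Fmax. If the diet effect appears only in F/F0, suspect the baseline before concluding that nicotinic responses have changed.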